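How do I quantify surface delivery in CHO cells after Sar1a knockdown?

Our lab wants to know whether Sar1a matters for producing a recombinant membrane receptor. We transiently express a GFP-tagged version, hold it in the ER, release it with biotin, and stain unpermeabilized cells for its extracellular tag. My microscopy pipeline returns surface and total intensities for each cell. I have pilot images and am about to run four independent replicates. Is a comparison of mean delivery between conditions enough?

A single mean could miss the effect. Sar1b may provide enough export capacity at modest loads, leaving a defect mainly in cells making the most receptor. Those cells are a minority, so averaging dilutes their contribution, and discarding them as artifacts removes it. Analyze delivery by expression level instead.

1. Choose exposures that leave the brightest cells unsaturated. Keep every healthy, GFP-positive cell, including those with no surface stain. If surface signal plateaus as GFP rises, keep those cells too, since export may be becoming limiting there. Titrate the antibody to exclude a staining plateau.
2. Subtract background from both channels, then divide surface signal by total GFP to get each cell's transport.
3. Fix expression classes before comparing conditions. There is no established cutoff, but you can start by calling the top fifth of control GFP values high and splitting the rest into low and medium. Use identical boundaries for both conditions within a replicate. Aim for at least 50 to 100 cells per class, condition and replicate.
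4. Calculate R = median knockdown transport / median control transport for each class and replicate. Percentage inhibition is 100 × (1 − R).
5. Report all classes, with high prespecified as the main comparison. Test log R against zero across replicates. To test load dependence, do the same with each replicate's log R(high) − log R(low).

Compensation by the other paralog is an inference, and the pattern may differ for your receptor. Check by plotting transport against GFP and looking for curves that separate as expression rises. Move the cutoff to see whether the conclusion holds, and confirm that expression within each class is similar between conditions. If bright cells are scarce, image more or raise expression before calling the result negative. Depleting both paralogs provides a positive control. A defect at high load does not establish one for endogenous proteins.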